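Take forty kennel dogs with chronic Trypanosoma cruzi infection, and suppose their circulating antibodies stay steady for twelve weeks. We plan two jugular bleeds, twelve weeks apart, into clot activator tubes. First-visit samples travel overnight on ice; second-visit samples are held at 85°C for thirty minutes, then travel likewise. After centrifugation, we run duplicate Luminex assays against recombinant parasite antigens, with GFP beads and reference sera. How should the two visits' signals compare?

Let's follow the antibody from the dog to the bead. We have assumed that the circulating level stays steady, so any large difference between visits must come from handling or the assay. The beads only light up if folded IgG binds the parasite antigen and is then recognised by the detection reagent.

We might first worry that antibodies deteriorate during collection and shipping. To turn a chronically infected dog negative, we would generally need to lose most of its binding activity. IgG is stable for days in the cold, so one night on ice should cost very little, even with some haemolysis. Both visits also share that journey.

The heating is a much bigger matter. Serum tolerates the familiar 56°C complement inactivation, but IgG domains unfold at roughly 60 to 80°C. Thirty minutes at 85°C takes them past those transitions for long enough to aggregate irreversibly. We are also heating blood before separating it, so the red cells rupture, and haemoglobin and albumin coagulate into a brown mass that traps the antibody. Cooling will not undo this, and centrifugation may give us little usable liquid.

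Would our controls rescue us? The GFP beads report nonspecific binding, which denatured material might raise, but they cannot correct for destroyed antibody. The reference sera, unless heated too, will look normal and tell us only that the assay worked.

So we should expect clear parasite-specific signals at the first visit and signals at or near background at the second, if those samples can be assayed at all. The dogs would appear to have seroreverted with no real change in their antibodies. We should drop the 85°C step and ship both sets on ice. If heat treatment is required, we should separate the serum first, validate a milder treatment on split samples and apply it at both visits. Any samples already heated to 85°C need replacing with a fresh bleed.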